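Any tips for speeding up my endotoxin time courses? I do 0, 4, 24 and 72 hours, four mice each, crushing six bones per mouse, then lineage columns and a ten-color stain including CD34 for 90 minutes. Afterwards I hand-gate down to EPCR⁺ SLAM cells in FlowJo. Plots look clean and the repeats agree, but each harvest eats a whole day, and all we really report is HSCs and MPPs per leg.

Change your gate first: HSCs downregulate EPCR within four hours of endotoxin and regain it by about 24, so requiring it gives a reproducible false dip. Count lineage-negative c-Kit⁺ Sca-1⁺ CD48⁻ CD150⁺ cells, in old files too, and report EPCR separately.

You're also doing a sorting-scale prep for a counting experiment, so I'd cut the extra bones, the columns and probably CD34.

1. Take one femur and tibia. Clip the ends and spin out the marrow at about 10,000 g for 15 seconds, which gives ample cells.

2. Skip the columns, which add time and variable losses. Keep lineage as a dump channel, stain a known fraction (about five million cells) and add counting beads. Acquire two to three million events, aiming for at least 100 HSCs.

3. Regate old files without CD34. If the gate above gives the same answer either way, drop CD34 and stain for 30 minutes with one master mix. Keep it if you report the CD34-defined HSC versus MPP1 split.

4. Stagger the injections so that all time points share a harvest. Sixteen mice is manageable with the shorter prep, though two balanced batches are easier alone. Keep injection times of day as close as possible, since endotoxin responses are circadian.

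5. Apply one FlowJo group template and batch-export the counts. Check each time point by eye, because c-Kit can dim after endotoxin and Sca-1 induction may inflate later counts. If Sca-1 shifts, compare counts with and without it.

Before switching, compare old and new methods on opposite legs of a few control and treated mice. Absolute yields may differ, so change preps between studies.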